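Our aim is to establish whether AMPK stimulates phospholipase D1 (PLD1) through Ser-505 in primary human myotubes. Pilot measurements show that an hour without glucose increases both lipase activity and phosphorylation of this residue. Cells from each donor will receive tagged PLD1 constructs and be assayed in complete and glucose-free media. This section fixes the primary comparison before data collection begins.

Use S505Q as the comparator for wild type. Glutamine prevents phosphorylation yet maintains resting lipase function, whereas the customary alanine reportedly eliminates it, making a lost response uninterpretable. Because documentation is sparse, first confirm in fed, expression-matched cells that (S505Q − vector)/(wild type − vector) lies near one, given replicate variation. Only then analyze starvation responses, in absolute and fold terms, verifying AMPK activation and reduced mutant phosphorylation. If an untested serine is added, prepare both substitutions and select by this same baseline criterion, disregarding likeness to serine.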